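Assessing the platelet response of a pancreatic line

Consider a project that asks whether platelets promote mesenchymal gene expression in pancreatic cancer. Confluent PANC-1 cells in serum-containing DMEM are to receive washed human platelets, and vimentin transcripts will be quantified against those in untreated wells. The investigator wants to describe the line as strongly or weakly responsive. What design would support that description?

A single comparison in ordinary medium can underrate a line. In confluent TE11A esophageal carcinoma cells in DMEM with serum, platelets induce vimentin mRNA more strongly when 2 mM EGTA is present, although concentrations above 3 mM nearly extinguish the response. The improvement is not established in other lines, so for PANC-1 it is something to test.

Choose a dose equimolar with the medium's calcium. For DMEM, at about 1.8 mM, this means 2 mM EGTA. Divide one plate into replicate wells with and without EGTA, and give half of each set platelets from a single preparation. Add fresh medium, EGTA and platelets in immediate succession, with platelets at about 2 × 10⁷/mL. After 18–20 hours, rinse and isolate RNA. Calculate each induction against the no-platelet wells in the same medium.

A large fold change is not guaranteed. The parent TE11 line, already rich in vimentin, rises only slightly even with EGTA. Describe PANC-1 after this comparison, and continue with EGTA if it lifts induction beyond the variation among replicates without moving the baseline.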